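The bright pulses used to measure photosynthesis add under one percent to a plant's daily light. Yet given more often than hourly to chilled, brightly lit Arabidopsis, they reportedly mimic cold injury, possibly by overloading electron carriers while repair is slow. A seemingly trivial measurement can act on its subject, and stress may change the response.

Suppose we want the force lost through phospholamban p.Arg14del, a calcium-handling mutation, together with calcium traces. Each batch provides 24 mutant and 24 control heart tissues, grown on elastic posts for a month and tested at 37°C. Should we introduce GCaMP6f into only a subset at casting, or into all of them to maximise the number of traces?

Labelling everything exposes stressed and healthy specimens to continual probing, and equal exposure needn't have equal consequences. GCaMP6f corresponds to the pulses, and the mutation to the cold. Unlike the plants, though, the stressed tissues benefit: mutants strengthen, probably through calcium buffering, while controls weaken slightly. Over half the deficit may vanish. Nor would imaging less often help, since the protein binds calcium between sessions too.

Choose the subset, because the sensor partly treats this disease and must count as an intervention in both genotypes. Per line, use eight sensor tissues, eight with a matched dose of empty vector and eight untransduced, repeating across batches. Match age, pacing and external calcium. Compare sensor with empty vector to detect masking, and report the mutation's cost from the untransduced tissues.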